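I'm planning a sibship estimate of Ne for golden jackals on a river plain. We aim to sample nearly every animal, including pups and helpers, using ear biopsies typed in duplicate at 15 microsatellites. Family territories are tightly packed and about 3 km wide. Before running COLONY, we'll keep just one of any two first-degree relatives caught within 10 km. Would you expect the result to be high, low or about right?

False genotypes are the usual fear in sibship work, but duplicate typing of good tissue should keep them rare.

What catches my eye is that you would treat animals three territories apart as redundant. When the definition of a redundant record is that generous, independent contributors get thrown out too, and an estimator can respond unexpectedly to the depleted sample.

For you, those contributors could be littermates now raising separate families. On paper, losing them raises Ne. In closely monitored wolves, though, thinning at around twice territory scale can reduce it by roughly two-fifths. The reason isn't known and the evidence is slight, so I only suspect that your figure will be low, making the jackals seem more prone to drift than they are.

To find out, make 3 km your main distance, and compare it with 2, 6 and 10 km, noting how many animals survive each cut. Judge the results against a demographic Ne, built from territorial adult numbers and the mean and variance of lifetime offspring that win territories, and prefer the distance that matches. Wolf workers can approximate this by counting packs, but don't borrow that shortcut for jackals without calibrating it.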